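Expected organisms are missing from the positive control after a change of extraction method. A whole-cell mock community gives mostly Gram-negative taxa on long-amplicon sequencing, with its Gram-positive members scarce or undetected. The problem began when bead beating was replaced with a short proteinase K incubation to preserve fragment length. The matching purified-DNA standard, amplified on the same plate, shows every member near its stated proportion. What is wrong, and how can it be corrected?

The short proteinase K incubation is almost certainly failing to break Gram-positive cell walls. The normal DNA standard shows that PCR, sequencing and classification are working.

Add a lysozyme step before proteinase K, typically 20 mg/mL in Tris-EDTA with Triton for 30 to 60 minutes at 37°C. Include mutanolysin for resistant streptococci and lactobacilli, and lysostaphin for staphylococci. Follow with proteinase K and lysis buffer for 30 minutes at 56°C.

If recovery remains poor, restore brief bead beating. Amplicons of a few kilobases usually tolerate it well. Compare enzymes alone with 30 and 60 seconds of beating on the mock, and choose the gentlest treatment that restores its proportions.

Re-extract any real samples processed since the change, because they will carry the same bias.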